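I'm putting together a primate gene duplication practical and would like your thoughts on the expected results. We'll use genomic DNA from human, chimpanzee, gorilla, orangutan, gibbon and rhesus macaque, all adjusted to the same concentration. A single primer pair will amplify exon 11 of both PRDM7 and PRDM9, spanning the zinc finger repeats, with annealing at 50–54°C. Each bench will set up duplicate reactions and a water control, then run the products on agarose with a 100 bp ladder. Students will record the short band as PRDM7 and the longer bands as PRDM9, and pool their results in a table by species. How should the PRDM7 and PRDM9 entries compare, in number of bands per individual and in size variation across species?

During each cycle, a template melts, binds primers and is copied across its zinc finger array. PRDM7 presents a short array, about four fingers in humans, and is copied readily. PRDM9 usually presents many more 84 bp repeats, so an unfinished strand can reanneal out of register and produce faint ladders or smears. These should generally be weaker than the true alleles, given adequate extension time.

Size alone could misassign a band. However, a PRDM9 allele would need to lose several repeats, usually hundreds of base pairs, to reach the PRDM7 position, which should be uncommon. Annealing at 50–54°C also permits some mispriming that water controls cannot reveal, but a stray product is unlikely to dominate at the expected size across six species. Sequencing would settle any anomalous band.

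The table should therefore show typically one short PRDM7 band per individual, with little size variation across species. PRDM9 should give one or two longer bands, depending on whether the two alleles differ in repeat number, and should vary much more across species, in steps of about 84 bp. A single PRDM9 band need not mean identical alleles, and faint extra bands should not be counted as additional gene copies.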